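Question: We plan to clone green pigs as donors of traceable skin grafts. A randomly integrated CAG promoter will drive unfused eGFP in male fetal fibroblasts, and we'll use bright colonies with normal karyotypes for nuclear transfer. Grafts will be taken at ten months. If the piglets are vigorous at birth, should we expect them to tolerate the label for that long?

Best answer: You would be making a foreign protein abundantly, for life, and judging it in newborns. That can mislead when the protein takes part in essential cell machinery, because a surplus may do its damage slowly.

The relevant example is CAG-driven H2B-eGFP. Pigs carrying it can look normal at birth, then develop severe neurodegeneration at three to five months, probably from too much tagged histone. That reporter is better expressed at about half the brightness, from a heterozygous IRES knock-in in the beta-actin 3′ untranslated region.

However, a surplus of tagged histone requires a histone in the construct, and your eGFP is fused to nothing. It isn't built into chromatin, and pigs tolerate free GFP driven by CAG. Expect yours to tolerate it too, and go ahead with your bright colonies.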